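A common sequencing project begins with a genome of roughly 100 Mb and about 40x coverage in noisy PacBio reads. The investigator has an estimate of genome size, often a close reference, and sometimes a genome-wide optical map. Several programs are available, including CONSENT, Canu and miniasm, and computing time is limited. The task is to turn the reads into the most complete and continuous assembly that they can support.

The most consequential choice is which reads each assembler receives. Correcting once and reusing the output looks economical, but replacing Canu's own correction with CONSENT can reduce NGA50 by a factor of roughly ten to thirty. Real data may yield an NGA50 of tens of kilobases and lose a third of the assembly, even when miniasm handles the same corrected reads well. Residual errors may fail Canu's stricter filters, although this explanation is untested. The evidence is narrow and does not extend to HiFi or Nanopore reads.

1. Run Canu from raw reads, with its own correction enabled.
2. Run miniasm both on corrected reads and on raw reads followed by polishing, because prior correction can fragment its assemblies too. Check base accuracy as well as contiguity, since unpolished miniasm contigs retain read errors.
3. Compare the complete pipelines on the real reads. Small genomes can hide incompatibility, and simulations can flatter Canu. Even full Canu may lose to miniasm.
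4. Record NGA50 and misassemblies, then compare total length and length in contigs over 50 kb with genome size. Both lengths should be near it.
5. If Canu has collapsed on externally corrected reads, rerun from raw reads before tuning parameters.

A genome-wide optical map may then improve the miniasm assembly of corrected reads. Digest the contigs computationally and align them to the map, keeping even low-scoring placements. Single reads have too few cut sites to place reliably. Number the map fragments in order, keeping chromosomes separate. Label each read with the fragments spanned by its best contig alignment, leaving it unlabeled if that contig is unplaced. Renumber within chromosomes to close gaps from unused labels. Finally, reassemble with Kermit, which removes overlaps between reads lacking shared or adjacent labels. Disable label propagation, which can lose sequence. Expect a modest gain and confirm it against the unguided assembly, since the benefit with real, imperfect maps is unverified.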